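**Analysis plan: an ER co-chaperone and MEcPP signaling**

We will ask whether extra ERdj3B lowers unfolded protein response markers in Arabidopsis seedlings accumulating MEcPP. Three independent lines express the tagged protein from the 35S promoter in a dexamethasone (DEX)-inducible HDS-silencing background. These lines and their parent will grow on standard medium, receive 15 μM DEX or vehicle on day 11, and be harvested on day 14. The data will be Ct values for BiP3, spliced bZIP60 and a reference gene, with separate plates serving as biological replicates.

Compare each DEX-treated overexpression line directly with the DEX-treated parent grown in the same run. For each plate and marker, calculate Ct(reference) − Ct(marker). The line's mean minus the parent's mean is the log2 difference in expression under stress.

Additional inducer controls become necessary when a transgene is switched on with β-estradiol, because that compound itself reduces these markers in MEcPP-accumulating seedlings. Such designs need the stressed parent with and without estradiol. Here the 35S promoter drives expression constitutively and no plant receives estradiol, so there is no such contribution to remove and no estradiol groups will be added.

The vehicle samples will show whether DEX induces the markers and whether the lines already differ at rest. For the stressed samples, we will fit a one-way ANOVA per marker and use Dunnett's comparisons against the parent, reporting each difference with its 95% confidence interval.

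We will conclude that extra ERdj3B lowers a marker under MEcPP stress if the independent lines consistently fall below the parent, with intervals that exclude zero.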